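Read quickly, a weak signal in parental hamster cells means that particles aimed at human EGFR are entering nonspecifically. But free antibody can block it, probably because the particles recognise the hamster's own version of that receptor. The supposedly negative cells contribute activity.

My other reading concerns E. coli K-12, chosen for attaching foreign sugars to proteins because it lacks its own O-antigen sugar. Remnants of that pathway can still obstruct the job, possibly by diverting precursors. Both hosts are wrongly presumed blank.

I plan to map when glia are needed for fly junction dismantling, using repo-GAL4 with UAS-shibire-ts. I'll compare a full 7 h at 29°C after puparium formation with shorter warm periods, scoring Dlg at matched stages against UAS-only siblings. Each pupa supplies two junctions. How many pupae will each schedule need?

My presumed blank is the driver. Sizing groups against the siblings assumes that it adds nothing. Yet repo-GAL4 alone can arrest half to 70% of junctions after the full warm period, when UAS-only animals are nearly normal. An expected 100-point effect could really be 30, leaving my groups too small and my timing map mostly background. With the cause unknown, I have nothing specific to block or delete.

I'll put driver × background in the first round, under every schedule, since its baseline may depend on temperature. Then I'll size groups from the excess over the higher control, treating pupae as the units. More pupae can't lift a ceiling, so a high baseline means backcrossing or changing drivers first.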